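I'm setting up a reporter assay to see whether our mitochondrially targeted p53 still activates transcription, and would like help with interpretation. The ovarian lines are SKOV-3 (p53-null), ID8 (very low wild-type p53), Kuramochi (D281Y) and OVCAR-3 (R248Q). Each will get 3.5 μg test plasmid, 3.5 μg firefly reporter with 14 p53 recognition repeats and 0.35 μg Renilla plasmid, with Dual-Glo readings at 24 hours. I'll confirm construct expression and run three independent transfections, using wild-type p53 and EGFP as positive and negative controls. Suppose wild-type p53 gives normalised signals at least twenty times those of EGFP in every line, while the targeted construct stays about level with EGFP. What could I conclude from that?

The reporter responds when p53 reaches the nucleus, binds its recognition repeats and recruits the transcription machinery. A twentyfold response to wild type shows that this sequence works in every line, with ample range to detect partial activity.

One possible concern is that the cells' own p53 drives the reporter. SKOV-3 has none, ID8 has very little, and D281Y and R248Q are DNA-binding-domain mutants with little activity at normal p53 sites. Any endogenous contribution also appears in the EGFP control. To conceal substantial activity, that background would have to approach the wild-type signal, yet it is at most 5% of it. Dominant-negative interference by the mutants cannot explain the result either, since the targeted construct is equally silent in SKOV-3.

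A second concern is that mitochondrial p53 kills the transfected cells before luciferase accumulates. Renilla comes from largely the same cells, so normalisation corrects for much of that loss. Death would have to suppress firefly about twentyfold relative to Renilla in all four lines, or reduce both to instrument background, to hide wild-type activity. That is unlikely with confirmed construct expression, and raw Renilla counts well above blanks would make it less likely still.

The supported conclusion is that the targeted construct has no detectable transcriptional activity on this p53 reporter at 24 hours, across null, low wild-type and mutant backgrounds. This fits retention outside the nucleus and supports a transcription-independent mechanism for any apoptosis it causes. The assay does not itself demonstrate mitochondrial localisation or killing, and a claim about particular endogenous targets, such as p21 or PUMA, would need their transcripts measured.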